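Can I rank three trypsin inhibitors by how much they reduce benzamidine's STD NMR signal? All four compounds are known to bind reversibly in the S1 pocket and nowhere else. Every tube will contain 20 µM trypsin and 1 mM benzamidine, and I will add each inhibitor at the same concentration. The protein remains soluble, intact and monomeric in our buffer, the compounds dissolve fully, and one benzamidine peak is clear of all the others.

Yes. A falling saturation transfer difference signal becomes ambiguous in systems such as phenylalanine gels, where the molecule you observe also builds the network you saturate, and an additive can join that network. Your compounds share a single pocket on a soluble protein, and the amounts of protein and reporter are fixed. A lower benzamidine response therefore means that less benzamidine occupies the pocket.

Run the ordinary competition experiment.

1. Prepare one tube with trypsin and benzamidine, and three more that each also contain an inhibitor. Keep the buffer, temperature and any cosolvent identical.
2. Saturate protein resonances well away from all ligand peaks, for example near 0 ppm. Interleave reference scans irradiated at 40 ppm.
3. Record several saturation times between 0.25 and 6 seconds, with the same acquisition settings for every tube.
4. Integrate the resolved benzamidine peak. At each time, calculate STD = (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the intensity with the protein saturated.
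5. Fit STD(t) = STDmax[1 − exp(−kt)] and take STDmax × k as the initial slope. This is less biased by relaxation and rebinding than a single long saturation time.
6. For each compound, calculate the fractional reduction as 1 − (slope with inhibitor/slope without inhibitor).

Since the inhibitors are present at equal concentrations and compete with the same reporter, a larger reduction means tighter binding. List them from largest reduction to smallest, treat values that agree within the fitting error as ties, and report the top compound as the strongest competitor for the S1 pocket.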